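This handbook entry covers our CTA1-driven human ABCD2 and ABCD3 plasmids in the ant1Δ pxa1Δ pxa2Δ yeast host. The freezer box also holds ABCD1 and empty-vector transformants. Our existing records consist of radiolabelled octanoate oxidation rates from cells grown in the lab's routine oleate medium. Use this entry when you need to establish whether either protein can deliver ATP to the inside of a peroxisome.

1. Preculture for at least 24 hours in selective 0.5% glucose to maintain the plasmids.
2. **Grow overnight at 28°C on 2% ethanol without fatty acids.** Include 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate (pH 6) and supplements. Oleate yields oleoyl-CoA, which apparently competes with ATP and hides both activities despite washing. Ethanol preserves sufficient β-oxidation.
3. Leave out Tween 80, because it is an oleate ester.
4. Incubate washed cells at OD600 0.1 in sealed vials with saline, 50 mM MES (pH 6) and 10 µM [1-¹⁴C]octanoate for one hour at 28°C. Activating octanoate requires peroxisomal ATP.
5. Add perchloric acid and trap CO₂ overnight in NaOH. Calculate (labelled CO₂ + acid-soluble products)/(time × cell number).
6. Compare with ethanol-grown vector, since the host has residual activity. ABCD1 cannot validate the medium, because it works even on oleate.
7. Run a parallel culture with oleate, expecting a smaller gain, because competition is only inferred from intact cells.
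8. Confirm positives with peroxisomal ATeam, an ATP sensor, because oxidation also needs CoA.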